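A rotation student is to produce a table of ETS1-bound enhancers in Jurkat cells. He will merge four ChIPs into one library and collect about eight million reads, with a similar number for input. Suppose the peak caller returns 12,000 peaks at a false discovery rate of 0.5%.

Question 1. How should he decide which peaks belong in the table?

Answer. He should test by qPCR whether distal peaks in accessible chromatin validate better than equally strong ones elsewhere. He obtains a CD4+ T cell DNase map, sorts peaks by direct overlap of their best 250 bp, and compares distal scores. He then assays about ten outside peaks across their score range and ten matched inside peaks in two fresh ChIPs. Passing requires mean input-normalized enrichment at least double the average of two negative regions.

Question 2. Why is the false discovery rate insufficient, and why match scores?

Answer. In shallow ETS1 data from Jurkat, about a quarter of significant peaks fall outside the map. Nearly all are distal, and most fail qPCR. They are probably largely spurious, and matching reveals whether a stricter cutoff would remove them just as well.

Question 3. What should he do with each outcome?

Answer. Score-dependent passing in both groups, or general failure, calls for a tighter cutoff. Frequent outside passes regardless of score call for another map, or annotation without filtering. If passes are confined to inside peaks, he tabulates only peaks overlapping the map.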